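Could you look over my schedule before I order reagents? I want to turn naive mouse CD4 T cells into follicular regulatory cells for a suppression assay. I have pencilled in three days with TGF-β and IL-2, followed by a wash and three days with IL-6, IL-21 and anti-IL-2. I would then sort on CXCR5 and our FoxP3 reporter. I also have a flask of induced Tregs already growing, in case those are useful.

Drop the second stage and take the IL-2 out of the first. Your schedule would initially repress CXCR5 and then dismantle FoxP3, leaving mostly CXCR5+FoxP3− cells. IL-6 and IL-21 suit Tregs harvested from immunised mice, but not freshly induced ones. TGF-β will give you both markers if the cells regulate their own IL-2.

1. Prepare flat-bottom 96-well plates with 2 µg/mL each of anti-CD3 and anti-CD28.
2. Dispense 4×10⁴ naive cells per well in 200 µL complete RPMI already containing TGF-β, anti-IFN-γ and anti-IL-4. Try 5 ng/mL for the cytokine and 10 µg/mL per antibody, then titrate.
3. Leave them for 3.5 days and sort. Budget for about 40% double-positives, but run a small batch first, as that estimate reflects one group's experience.
4. Stain a sample for FoxP3 protein, which may disappear before the reporter does, and confirm that the cells inhibit Tfh-driven IgG1 switching.

Your existing Tregs can gain CXCR5 too. Wash and replate them with just TGF-β and the two blocking antibodies.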